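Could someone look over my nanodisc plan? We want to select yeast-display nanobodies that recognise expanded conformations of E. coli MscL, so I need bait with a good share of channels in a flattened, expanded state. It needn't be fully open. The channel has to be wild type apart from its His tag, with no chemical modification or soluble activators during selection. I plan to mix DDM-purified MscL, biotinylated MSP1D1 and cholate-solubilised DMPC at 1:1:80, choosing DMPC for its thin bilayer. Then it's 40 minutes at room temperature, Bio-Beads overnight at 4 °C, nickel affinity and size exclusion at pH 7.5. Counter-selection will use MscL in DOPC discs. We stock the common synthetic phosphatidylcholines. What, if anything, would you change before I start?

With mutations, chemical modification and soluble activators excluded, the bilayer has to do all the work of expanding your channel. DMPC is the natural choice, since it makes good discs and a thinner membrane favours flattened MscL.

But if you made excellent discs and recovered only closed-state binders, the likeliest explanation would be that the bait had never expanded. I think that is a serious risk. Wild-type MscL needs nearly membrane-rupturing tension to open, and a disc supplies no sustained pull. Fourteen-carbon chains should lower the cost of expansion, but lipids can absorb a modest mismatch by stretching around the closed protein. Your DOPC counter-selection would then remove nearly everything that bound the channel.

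What else could a different lipid change? Still shorter chains might simply adapt around the closed protein too, while making less stable discs. But lipid identity can also affect how a disc fills as detergent leaves, and packing within a fixed belt might stress the channel without any outside pull. There is thus reason to look beyond thin bilayers, although this does not tell me which way to go.

The useful direction is an empirical matter that could not be predicted from your details. With MSP1D1, high-melting DSPC assembled at room temperature and then in the cold tends to hold E. coli MscL in flattened, partly expanded conformations. DMPC and DOPC both give closed channels. Why is unsettled, although tension from trapping too few lipids is one possibility.

So change only the bait lipid, to DSPC dissolved in buffer with 20 mM cholate and 0.05% DDM. Retain 1:1:80, the 40 minutes at room temperature and the overnight step at 4 °C, without warming to improve yield, and counter-select on DOPC discs as intended. A cryo-EM comparison of the two preparations should confirm flattening before you sort. I am fairly confident this will supply the expanded, though not fully open, bait you need.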